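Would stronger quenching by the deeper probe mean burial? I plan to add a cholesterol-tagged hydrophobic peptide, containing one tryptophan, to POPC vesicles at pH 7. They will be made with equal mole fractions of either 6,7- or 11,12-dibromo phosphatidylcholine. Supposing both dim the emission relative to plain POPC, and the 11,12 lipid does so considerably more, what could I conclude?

Unequal uptake isn't an issue, since you build both quenchers into the vesicles in equal amounts.

You are inferring position from labels on moving chains, which misleads if a label often strays from its supposed level. With 16-doxyl-stearic acid, a surface tryptophan can look buried, probably because the somewhat polar nitroxide swings up to the interface.

Your lipids carry no such group. Their bromines are hydrophobic, with no comparable attraction to the headgroups, and their average depths in bilayers are known from X-ray diffraction. Ordinary chain motion broadens those positions without reversing their order.

You could therefore conclude that the tryptophan lies in the hydrocarbon region. Put the intensities and the established bromine depths into the usual parallax analysis, and report an approximate mean depth.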